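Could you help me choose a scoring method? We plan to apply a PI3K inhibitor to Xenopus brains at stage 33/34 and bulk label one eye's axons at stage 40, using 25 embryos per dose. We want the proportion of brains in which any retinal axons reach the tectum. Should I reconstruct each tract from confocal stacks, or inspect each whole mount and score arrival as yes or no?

Arrival is an outcome that a few successful members can deliver for an entire population, and such outcomes conceal partial losses. With your inhibitor, many axons may well stop at the mid-diencephalic turn while the rest carry on. Anyone taking arrival to mean normal guidance would be misled, and would need the greatest width beyond the turn divided by the width at it.

That error, however, requires a claim about how much of the tract gets through. You are asking whether any of it does. A thinned projection that reaches the tectum is a true yes, just as a full one is, so partial stalling cannot make your answer wrong.

Use the whole mounts. Score every well-filled brain blind, and report the proportion with tectal axons at each dose.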